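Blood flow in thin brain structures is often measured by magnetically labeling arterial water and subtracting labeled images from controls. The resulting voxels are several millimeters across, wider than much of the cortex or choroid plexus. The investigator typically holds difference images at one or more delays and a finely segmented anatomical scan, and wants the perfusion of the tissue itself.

Include cerebrospinal fluid (CSF) by default when correcting these images for partial volume. Within each 5×5 neighborhood, regress the difference signal on gray matter, white matter and CSF fractions, without an intercept, and quantify flow from the gray coefficient. Label reaches CSF even at routine delays, so omitting that column inflates cortical signal by approximately 10% and plexus signal by approximately 30%. These figures are provisional, and fitting both ways shows the size in your data. The CSF coefficient also absorbs arterial signal and cannot measure blood–CSF exchange.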